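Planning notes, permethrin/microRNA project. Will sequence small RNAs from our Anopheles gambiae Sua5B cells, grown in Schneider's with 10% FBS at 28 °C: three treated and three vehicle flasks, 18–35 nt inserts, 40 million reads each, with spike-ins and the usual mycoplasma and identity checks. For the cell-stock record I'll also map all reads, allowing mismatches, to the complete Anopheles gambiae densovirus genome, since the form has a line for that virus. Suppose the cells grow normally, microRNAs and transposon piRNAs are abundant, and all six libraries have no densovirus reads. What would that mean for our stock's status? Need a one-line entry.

Before I write anything, I should ask whether an infected stock could give me six empty alignments. Poor libraries would do it, but abundant microRNAs and piRNAs at 40 million reads per flask argue against that, and my size range covers both 21 nt siRNAs and the longer piRNAs. Sequence divergence is also an unlikely excuse, since I am allowing mismatches across the whole genome. I would believe that these cells contain essentially no clonable densovirus small RNAs.

The form, though, asks about the virus. This one has a single-stranded DNA genome and replicates in the nucleus, so my libraries would see it only if its transcripts were cut into small pieces. Densoviruses can yield such pieces, but they have no obligatory double-stranded RNA replication intermediate, and a quiet persistent infection might offer Dicer very little. Host microRNAs and transposon piRNAs show that those pathways handle their own substrates, while spike-ins show that the library chemistry worked. Neither tells me that this virus would leave a signature in these cells, and six flasks from one stock would share that blind spot.

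Could normal growth reassure me? Hardly, because this densovirus can persist without visible damage. More to the point, Sua5B is the line it originally came from and is a known carrier, so passing the identity check would actually strengthen my expectation of infection. Our particular stock might have lost it, and zero reads makes that somewhat more plausible, but I have no record of curing or of any DNA test.

I am confident that the result cannot certify the stock as negative, although carriage remains a risk rather than a finding. I will run a densovirus PCR on DNA from the stock, with positive and no-template controls, and handle the cells as carriers meanwhile. The entry will read: “No AgDNV small RNAs detected (0/6 libraries); infection not excluded; Sua5B is a known carrier line, presume positive pending DNA PCR.”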